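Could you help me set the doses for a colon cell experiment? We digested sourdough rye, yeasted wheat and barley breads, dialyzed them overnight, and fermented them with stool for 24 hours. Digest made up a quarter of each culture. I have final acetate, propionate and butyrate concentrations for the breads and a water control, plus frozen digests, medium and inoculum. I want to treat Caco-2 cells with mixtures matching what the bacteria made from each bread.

Establish what each culture started with before you mix any doses. Bread can contain acetate, especially sourdough, and dialysis may leave some behind. A recipe based on the final excess over water would treat that acetate as a product of the stool bacteria.

1. Assay all three acids in each frozen digest, including the water preparation, and in the medium and inoculum.
2. Estimate each baseline as C(0) = 0.25 × digest concentration + medium contribution + inoculum contribution. Each contribution is that component's concentration times its volume fraction.
3. Subtract the appropriate baseline from every vessel's final concentration. Then subtract the control's mean change from each bread's mean change.
4. Build the mixtures from those differences, keeping track of their uncertainty. They represent extra net accumulation, so a zero or negative value gives you no added dose to model.

Little is known about how much acid survives dialysis, and your assays will show whether it matters for these breads. Label the baselines as estimates. Next time, collect supernatant from every vessel as soon as it is inoculated.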